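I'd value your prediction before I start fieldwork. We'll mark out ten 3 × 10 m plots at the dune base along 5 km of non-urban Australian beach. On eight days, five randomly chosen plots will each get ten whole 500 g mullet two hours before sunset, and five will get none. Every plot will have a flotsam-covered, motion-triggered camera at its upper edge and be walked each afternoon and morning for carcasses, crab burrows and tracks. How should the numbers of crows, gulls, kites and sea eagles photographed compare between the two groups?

I start with what the cameras register, which is a warm body moving through the detection zone. A bird that lands and feeds is much more likely to be photographed than one passing overhead. All four kinds of bird scavenge along Australian beaches and search by sight, and 5 kg of fish on open sand is a conspicuous meal.

Could the cameras or footprints draw them instead? Crows are curious and can learn to follow people, but every plot has the same disguised camera and the same twice-daily walks. If the fish had no attraction, I would see similar counts in both groups, however interesting the equipment was. The little extra trampling needed to lay bait would have to rival the food itself as a lure, which I find implausible.

I also wonder whether the response could be hidden by foxes or other nocturnal scavengers taking the fish. That could reduce morning visits, but to erase the difference, birds would have to miss the bait during the two hours before sunset and find almost nothing at dawn, on most days. With fifty fish laid out each time, that seems unlikely, and the morning carcass counts will show how much remains.

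Then there is lingering, since one feeding crow can trigger many frames and visit several plots. That could inflate the size of the difference considerably if I read photographs as individuals, though it would still reflect a response to fish. I would use separate visits or the maximum number visible at once.

I expect clearly more scavenging birds to be photographed at the baited plots, roughly several times as many or more, with controls often recording none. Visits should cluster before dusk and after dawn. Crows and gulls will probably supply the largest counts, with kites and especially sea eagles in smaller numbers.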